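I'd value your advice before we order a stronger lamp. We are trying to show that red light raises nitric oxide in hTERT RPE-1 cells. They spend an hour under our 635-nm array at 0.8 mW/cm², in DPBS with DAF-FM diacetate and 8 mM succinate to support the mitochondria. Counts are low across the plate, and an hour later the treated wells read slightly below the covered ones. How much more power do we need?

The succinate is what catches my eye. In retinal pigment epithelial cells, it can leave the baseline very dim and make red light reduce the signal by something like a fifth. The same dose with pyruvate can produce a rise of about 15%. Simply leaving succinate out is unlikely to help, because cells without substrate may not respond at all. Hold off on the lamp until you have changed the fuel.

First, make up DPBS with 8 mM sodium pyruvate and 5 µM DAF-FM diacetate. Keep the cells at 37°C and retain your present exposure. Please don't substitute glucose or arginine, as neither is established for this purpose.

Second, divide one plate among pyruvate, succinate and no substrate, and cover some wells of each with foil. Repeat on separate days, then take the expected direction and replicate number from the buffer you will keep.

Third, read as soon as the light goes off and continue for several hours. In pyruvate, the gap may shrink within a quarter of an hour and recover at about 90 minutes. Use slopes for production rates, because the dye keeps a running total.

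Fourth, compute 100 × (exposed − sham)/sham at each time, always against the same buffer's sham. Plot the counts too, as your low succinate baseline will make small differences look large.

Fifth, test whether a nitric oxide scavenger removes the response, and illuminate some cell-free dye to check for a direct optical or chemical artifact.

Only then try several doses, changing duration while leaving irradiance alone. You already deliver nearly 3 J/cm², about where the pyruvate response tends to level off, and higher irradiance may give less signal per joule.

Pyruvate supplies NADH to complex I and succinate feeds complex II, but that explanation remains unproven. Pyruvate also scavenges peroxide, and succinate enters intact cells poorly. The pattern itself rests on a single line, wavelength and probe, so trust your own side-by-side plates over my estimates.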